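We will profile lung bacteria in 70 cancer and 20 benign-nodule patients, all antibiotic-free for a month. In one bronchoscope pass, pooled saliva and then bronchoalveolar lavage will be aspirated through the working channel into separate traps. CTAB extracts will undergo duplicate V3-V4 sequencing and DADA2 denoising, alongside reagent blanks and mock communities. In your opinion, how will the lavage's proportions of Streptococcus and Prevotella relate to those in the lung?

The bacteria of interest start in airway lining fluid, which lavage dilutes roughly a hundredfold while leaving some adherent cells behind. The recovered fluid often holds only about 10³ to 10⁵ bacteria per mL. It then travels up a channel that has just carried saliva, which holds roughly 10⁸ to 10⁹ per mL and clings as a viscous film. Just one microlitre of that film contributes 10⁵ to 10⁶ bacteria, matching or exceeding the content of 10 mL of typical lavage. Considerably more could remain, and separate traps do nothing to prevent mixing upstream.

The channel could also release DNA left after reprocessing. This can matter in the sparsest samples, but a cleaned instrument should contribute far less than fresh saliva. Reagent blanks and mock communities never enter the scope, so they reveal neither source.

From the trap, cells pass into CTAB extraction, where tough streptococci may be left unlysed more often than Prevotella unless beads are used. This could shift their ratio severalfold, although a whole-cell mock would expose it. PCR and DADA2 then treat salivary and lung DNA alike, and duplicates will reproduce the mixture. Because both genera also reach the lung by natural microaspiration, subtracting shared sequence variants would remove real signal too.

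The lavage proportions will therefore be pulled towards each patient's saliva, probably overstating the combined share of Streptococcus and Prevotella, and cannot be read as lung proportions. A difference between cancer and benign groups could simply be oral. Saliva should instead be collected in a cup beforehand, with no suction until the scope is wedged, ideally sampling through a protected catheter. A pre-procedure channel flush and 16S qPCR would then show how far each lavage exceeds instrument background.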